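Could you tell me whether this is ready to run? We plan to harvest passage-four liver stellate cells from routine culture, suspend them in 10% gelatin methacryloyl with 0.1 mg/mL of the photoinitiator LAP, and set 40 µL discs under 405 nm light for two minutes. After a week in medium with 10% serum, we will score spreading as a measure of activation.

Most people would ask whether the cells have anything to grip, but gelatin supplies its own attachment sites. I would look instead at the reaction you run around living cells before judging their behaviour. Cells respond to preparation, and that response is easily taken for their nature. Even tissue digested on ice for RNA sequencing switches on stress genes, which then appear native.

Your seemingly mild step is curing. If it injures the cells, spreading will read low, and you may call a dying culture quiescent. LAP and 405 nm light together can kill pancreatic stellate cells at doses considered gentle, probably through radicals. For liver cells this is only a suspicion, so run a pilot first.

Give half the cells 5 mM N-acetylcysteine for two hours at 37 °C just before harvest. Wash three times with PBS, since antioxidant in the mixture can hinder gelation, and embed both halves identically. Compare shape and live/dead staining on day 7, and adopt the pretreatment if it improves survival.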